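Dear colleague,

Mist an agar plate with oil, and halos appear around colonies that make surfactant. It is tempting to rank strains by halo width. Yet a modest halo can surround the colony with the strongest extract, probably because its poorly soluble peptides barely travel.

Wheat offers a companion puzzle. An optical water index can give two answers for the two faces of one leaf, probably because it responds to the leaf's construction as well as its water. Each ranking has an uninvited ingredient, which brings me to your proposal.

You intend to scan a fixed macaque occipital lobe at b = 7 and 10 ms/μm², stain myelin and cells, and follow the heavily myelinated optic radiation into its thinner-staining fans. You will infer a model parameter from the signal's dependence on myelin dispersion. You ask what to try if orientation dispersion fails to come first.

Along that route, amount changes with arrangement, and a fit told only about arrangement charges everything to it. Myelin density intrudes as mobility and leaf construction probably do, so fanning would be reported as extra-axonal space displacing axons.

Expect that outcome from dispersion alone. The two explanations lower anisotropy alike, and even the small spherical mean shift brought by density can settle the ranking. Unlike the microbiologist, you need no second assay, since your sections already hold the missing measurement. Extract area fraction and dispersion from each stain, centre them, and regress on all four at once with an intercept. Then rank the parameters afresh, looking for steady means in both shells before accepting dispersion.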